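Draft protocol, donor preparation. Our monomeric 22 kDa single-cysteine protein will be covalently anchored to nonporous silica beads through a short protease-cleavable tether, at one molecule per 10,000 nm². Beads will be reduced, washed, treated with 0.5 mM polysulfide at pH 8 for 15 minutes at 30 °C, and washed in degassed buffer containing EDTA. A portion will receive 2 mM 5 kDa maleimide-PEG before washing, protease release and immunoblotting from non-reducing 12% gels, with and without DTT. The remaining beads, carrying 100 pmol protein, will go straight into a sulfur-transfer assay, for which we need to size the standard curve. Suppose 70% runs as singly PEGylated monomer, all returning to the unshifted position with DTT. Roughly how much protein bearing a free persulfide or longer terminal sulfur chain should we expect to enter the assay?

After reduction and polysulfide treatment, the single cysteine could remain a thiol, acquire a terminal sulfur chain or become oxidized. In solution, a persulfide could also react with a second protein to give a disulfide or polysulfide bridge. Here, one molecule per 10,000 nm² means a spacing of roughly 100 nm, far beyond the reach of a 22 kDa protein on a short tether. Bridging is therefore negligible, and there is no second cysteine for an internal link.

Washing could leave polysulfide behind or allow the product to decay. However, nonporous beads offer little space to retain reagent, while degassing and EDTA limit oxidation. The earlier reductant was washed out before treatment, so it should not strip the added sulfur.

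In the analytical portion, maleimide-PEG shifts both thiols and terminal sulfur chains. An ordinary thiol gives a thioether that survives DTT, as would a side reaction at lysine. A persulfide or longer chain gives an adduct containing a sulfur-sulfur bond, which DTT cleaves. Complete reversal thus identifies the shifted 70% as the desired species. Sulfinic and sulfonic acids would not account for that pattern. Protease release lets the proteins meet, but by then the reactive chains are capped and excess PEG is gone. Incomplete labeling or unequal blotting of PEGylated protein could bias the fraction somewhat, though 2 mM reagent is ample and nothing stated suggests a large error.

The assay portion skips capping and release and is used immediately, with its proteins still isolated from one another. The labeled sample should therefore represent it well. Longer chains may deliver more than one sulfur atom each, and transfer may be incomplete, but neither changes the number of donor molecules going in.

With good confidence, at the precision of an immunoblot, the standard curve can be planned around 70 pmol of protein bearing a free persulfide or longer terminal chain.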